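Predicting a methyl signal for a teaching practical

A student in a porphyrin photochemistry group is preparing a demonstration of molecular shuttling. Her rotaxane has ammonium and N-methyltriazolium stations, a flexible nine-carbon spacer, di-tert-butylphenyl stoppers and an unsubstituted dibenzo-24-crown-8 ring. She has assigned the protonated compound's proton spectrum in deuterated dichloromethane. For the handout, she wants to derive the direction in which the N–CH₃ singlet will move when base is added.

Predict the usual upfield shift. The reasoning starts from the fact that a proton's chemical shift falls as its shielding rises.

Let δ₀ be the methyl shift of an exposed triazolium. Before base is added, the crown sits on the ammonium, so δ(before) = δ₀ − P(before), where P is any shielding from a pendant aromatic group. Deprotonation sends the crown to the triazolium, where its benzene rings contribute shielding C. Thus δ(after) = δ₀ − C − P(after). Subtraction gives:

Δδ = P(before) − P(after) − C.

The sign can become positive when the crown carries a flexibly tethered porphyrin. That group probably folds onto the vacant triazolium in the dication, making P(before) large, and loses contact on shuttling.

This student's crown is unsubstituted, so both P terms vanish however flexible the spacer is. The result is Δδ = −C, an upfield change. She can confirm ring movement in the ordinary way, by checking that the triazolium C–H moves downfield and the CH₂ groups flanking the ammonium move upfield.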